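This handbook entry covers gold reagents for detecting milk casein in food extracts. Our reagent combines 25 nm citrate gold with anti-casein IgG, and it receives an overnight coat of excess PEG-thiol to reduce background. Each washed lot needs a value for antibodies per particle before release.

1. React IgG overnight with orthopyridyl disulfide-PEG-succinimidyl valerate (2.5 equivalents, pH 8.6, 4 °C). Without this sulfur-ended tether, coating and washing can remove all detectable antibody, even a subsaturating dose applied first.
2. Incubate with bare gold for two hours, supplying twice the desired loading, because about half is lost.
3. Coat and wash, so that unbound protein is not counted.
4. Release protein with DTT and hot SDS, quantify it by gel, and divide by particle number, because lots vary.
5. Test untethered IgG alongside, since not every lab sees this loss.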